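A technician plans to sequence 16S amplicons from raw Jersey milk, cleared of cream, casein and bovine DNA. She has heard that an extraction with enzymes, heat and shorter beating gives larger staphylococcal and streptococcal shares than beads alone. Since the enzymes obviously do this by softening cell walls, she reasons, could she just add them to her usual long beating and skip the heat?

A genus's share is its reads divided by everyone's reads. It can therefore fall, at similar yield, through less of its DNA or more of others'. Enzymes probably drive the shift, but long beating might instead enlarge the denominator, which her shortcut would leave unchanged.

It follows that she should copy everything: half an hour with lysozyme and mutanolysin, another with proteinase K, heat, shorter beating and the column. Labs' results vary, so she should run enzyme-free portions alongside. Since force doesn't guarantee accuracy, she should beat a known whole-cell mixture, including Gram-negatives and Corynebacterium, both gently and hard, and keep the more faithful setting.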